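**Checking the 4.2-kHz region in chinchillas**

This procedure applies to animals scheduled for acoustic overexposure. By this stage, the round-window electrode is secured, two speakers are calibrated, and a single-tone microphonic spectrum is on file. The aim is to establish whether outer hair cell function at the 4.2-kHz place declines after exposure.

1. Set the suppressor to 4.2 kHz at 55 dB SPL, because its frequency selects the place tested.
2. Set the probe to 2 kHz at 30 dB SPL. Its currents add almost in phase there, giving a residual around 8 dB below the unsuppressed microphonic.
3. Avoid nearly equal frequencies, even if the spectrum ripples. They isolate largely canceling currents, whose sum is around 18 dB down yet still causes ripples.
4. Before and after exposure, calculate probe-alone minus two-tone complex amplitude at 2 kHz. This extracts the suppressed cells' contribution.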